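How can something abundant be nearly invisible? On some HIV envelope proteins, a sugar chain hangs beside the site that a standard antibody grips. Cells carrying plenty of the protein hardly stain, until researchers try an antibody that grips elsewhere.

Biochemists testing whether a protein binds spots of lipid can be fooled too. Coating the test sheet first, to prevent stray sticking, can abolish real binding, possibly because the bulky coating covers the lipids. Each measurement depends on a clear approach to its target.

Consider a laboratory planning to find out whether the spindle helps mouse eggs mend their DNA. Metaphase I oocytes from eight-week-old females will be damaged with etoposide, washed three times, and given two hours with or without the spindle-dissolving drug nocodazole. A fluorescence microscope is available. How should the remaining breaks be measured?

The experiment may alter the target's surroundings in just one group, and an obstructed probe would then exaggerate that group's losses. The obvious choice, TUNEL, sends an enzyme to label broken ends, much as the antibody seeks its site. Here the obstacle is probably the chromosome's own altered packing, which would make failed repair resemble success.

Damaged chromosome pairs recovering without microtubules become disorganised, and their TUNEL signal can fall below that of repairing controls with much damage still present. Checking the drug alone, or staining immediately after damage, can miss this. The laboratory should use comet assays, which lyse cells and measure DNA trailing out in an electric field, on undamaged, freshly damaged and recovered eggs under both treatments. It should score chromosome shape alongside, and read any TUNEL decline that the comets contradict as probable under-detection.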